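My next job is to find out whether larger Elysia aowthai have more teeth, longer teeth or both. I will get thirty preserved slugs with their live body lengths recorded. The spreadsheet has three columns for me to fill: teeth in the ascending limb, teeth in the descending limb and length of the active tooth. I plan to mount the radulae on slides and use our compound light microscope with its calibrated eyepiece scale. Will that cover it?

This species can have smooth and finely denticulate teeth in the same radula, for reasons nobody knows. If I were describing cutting edges, I would need scanning electron microscopy along both limbs before writing "smooth". But my columns ask only for counts and a length, and neither requires me to resolve a denticle. A tooth counts once whatever its edge is like, and its overall length is visible by light. I'll use the compound microscope as planned, count each limb, measure the active tooth and plot those values against body length.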